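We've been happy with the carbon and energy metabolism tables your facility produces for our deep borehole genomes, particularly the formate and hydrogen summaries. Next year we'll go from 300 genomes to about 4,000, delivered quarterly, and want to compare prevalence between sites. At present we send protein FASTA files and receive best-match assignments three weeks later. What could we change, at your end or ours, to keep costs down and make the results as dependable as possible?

The biggest gain would come from replacing best-match assignments with a fixed, automated profile HMM screen and active-site check, reserving manual review for ambiguous hits. Best matches can confuse formate dehydrogenases and hydrogenases with relatives that do other jobs.

1. At your end, send nucleotide assemblies with site, depth and sequencing metadata. Uniform gene calling lets us check neighbouring subunits and recover selenocysteine formate dehydrogenases, which protein files often truncate.
2. Apply one quality standard, such as at least 70% completeness and under 5% contamination by CheckM2, and include GTDB taxonomy.
3. At our end, we should align every formate dehydrogenase hit, whatever its score, and require the molybdenum/tungsten-binding cysteine or selenocysteine. The complex I subunit NuoG lacks it but can be misassigned even with NuoG among the references, so our existing formate counts may be inflated.
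4. We should search identical proteins only once, classify hydrogenases into HydDB groups, and check calls against fixed reference trees, reporting each as confident, probable or unresolved.
5. We should also freeze software, databases and thresholds for the year, then rerun everything together when updating, so that quarters stay comparable.
6. For prevalence, count species clusters (95% ANI) within each site, with and without unresolved calls, and account for completeness, since a missing gene may simply be unassembled. Treat boreholes as the replicates. For community abundance, read counts normalised to single-copy genes are better.

I'd pilot this on your existing 300 genomes. That would show which calls change and how much review remains, giving a sound basis for the price and turnaround of each 1,000-genome batch.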